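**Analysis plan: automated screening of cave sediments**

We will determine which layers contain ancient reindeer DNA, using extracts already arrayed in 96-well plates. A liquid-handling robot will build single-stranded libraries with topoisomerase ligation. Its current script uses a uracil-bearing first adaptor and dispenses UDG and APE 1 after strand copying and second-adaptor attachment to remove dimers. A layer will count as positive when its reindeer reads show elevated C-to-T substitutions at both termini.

We will delete the digestion step, exchange the adaptor's uracil for an abasic dSpacer, and use uracil-tolerant polymerases, retaining damage at both termini. Even after copying, digestion attacks sample uracils and can abolish the 3′ signal. Authentic layers would then score negative despite normal yields, mapping rates and 5′ damage. Because dSpacer controls dimers less strongly at very low input, each plate will carry blanks and an input dilution series. As validation is sparse, we will verify both terminal signals in a known ancient control before scoring layers.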